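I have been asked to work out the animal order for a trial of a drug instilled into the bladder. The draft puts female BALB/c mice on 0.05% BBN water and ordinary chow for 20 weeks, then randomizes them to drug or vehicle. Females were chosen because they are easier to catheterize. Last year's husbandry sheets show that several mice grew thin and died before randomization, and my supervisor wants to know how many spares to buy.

Spares won't rescue this design. Those mice most likely died of invasive renal pelvic or ureteral carcinoma, which affects most BALB/c females on this regimen by weeks 17–20. I should expect frequent losses before randomization and bladder cancer in at most a fifth of survivors. For a bladder drug, I'll propose C57BL/6 males and revisit delivery. The evidence is thin, so I'll have any saved kidneys and ureters sectioned on both sides, since bladder slides would miss these tumors. I'll also specify one chow, because diet can shift where cancer develops.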